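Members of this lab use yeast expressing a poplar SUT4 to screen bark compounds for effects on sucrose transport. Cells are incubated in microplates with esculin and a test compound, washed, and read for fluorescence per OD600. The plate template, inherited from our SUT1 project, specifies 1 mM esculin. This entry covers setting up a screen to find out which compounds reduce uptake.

1. Raise esculin to 8 mM before testing any compounds. At 1 mM, a healthy low-affinity transporter may be so sparsely occupied that it reads like empty vector, leaving no signal to inhibit. A bright SUT1 well does not exclude this.
2. Check 1, 2, 4 and 8 mM, fully dissolved, against matched empty-vector wells. Our starting value is borrowed from limited potato SUT4 work and has not suited every lab. Keep a level that separates the strains reliably.
3. Use 25 mM citrate at pH 5 and avoid high calcium, since excess acid or calcium can weaken uptake.
4. Shake for one hour at 30 °C, then wash twice to remove outside dye. Read with 367 nm excitation and 454 nm emission.
5. Include separate wells with 20 mM sucrose, glucose and sorbitol. Begin screening only when sucrose gives a distinctly larger drop, which ties the signal to the transporter. A partial drop is normal.
6. If uptake never appears, switch to radiolabelled sucrose, because some working transporters do not carry esculin.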